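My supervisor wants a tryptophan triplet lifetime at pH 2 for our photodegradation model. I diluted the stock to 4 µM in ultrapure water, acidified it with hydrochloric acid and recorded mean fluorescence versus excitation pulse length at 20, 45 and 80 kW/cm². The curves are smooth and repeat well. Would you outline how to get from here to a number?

Ordinarily you would fit the early decay, but in your solvent an opposing rise at 0.5–10 µs can shrink or erase it. The probable source is sluggish protonation change triggered by the light, and repeat measurements will reproduce it faithfully.

Prepare fresh samples with 40 mM HEPES, acidified to the same pH. Although an odd choice for pH 2, it seems to hasten proton transfer until the interference is negligible. At 80 kW/cm², verify that the curves converge as you approach 40 mM. Then repeat your three irradiances, fit them jointly and invert the triplet decay rate.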